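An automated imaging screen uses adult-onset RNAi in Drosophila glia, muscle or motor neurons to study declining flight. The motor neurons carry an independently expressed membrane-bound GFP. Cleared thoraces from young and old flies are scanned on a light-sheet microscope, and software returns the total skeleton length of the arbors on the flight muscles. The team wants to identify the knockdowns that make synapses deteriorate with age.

GFP follows membrane, so measured length is L = I + D, where I carries intact synapses and D does not. Deterioration converts I into D, leaving L unchanged. Growth or retraction then shifts L either way, so length cannot determine synaptic health.

Instead, find N boutons by GFP alone, at sufficient resolution, and count the P that stain for Synapsin. The percentage 100 × P / N falls as boutons lose the protein. Repeat for dPak, and compare each decline with matched controls. Evidence for knockdowns is sparse, so pilot a few first.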